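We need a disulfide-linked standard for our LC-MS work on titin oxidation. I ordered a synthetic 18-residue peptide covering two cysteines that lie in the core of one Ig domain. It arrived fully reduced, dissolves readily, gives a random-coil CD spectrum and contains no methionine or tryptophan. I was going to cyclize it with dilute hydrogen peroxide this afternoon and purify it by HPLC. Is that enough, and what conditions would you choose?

Yes, that should be enough. The intact domain would be harder, because cysteines enclosed by an Ig fold can withstand days of peroxide and may need 1 mM CuCl₂ alongside it to react overnight. Your short peptide is a random coil, however. Its thiols are open to the solution, whatever position they occupy in the parent protein, and you have no reason to add a metal.

Dissolve it at about 0.1 mM in ammonium bicarbonate near pH 8, since dilution favors ring closure over dimer formation. Add roughly two to five equivalents of peroxide at room temperature. Analyze a small acidified sample every half hour, watching for a product 2 Da lighter than the starting peptide. Check the isotope spacing so that you do not mistake a dimer for the cyclic monomer.

When the reduced form has disappeared, acidify the reaction and purify it promptly. If you see gains of 32 or 48 Da, use less peroxide next time. Store the standard dry, and keep reducing agents out of its solvent.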